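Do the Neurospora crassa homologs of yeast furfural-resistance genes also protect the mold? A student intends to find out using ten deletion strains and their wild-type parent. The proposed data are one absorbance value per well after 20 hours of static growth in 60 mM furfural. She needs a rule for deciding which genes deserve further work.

Start with what each value represents: the growth accumulated in one format, at one dose, by one time. A low value flags a candidate. A normal value could exclude one only if every sensitive strain grew poorly under those conditions. Yet a deletion can fall roughly 40% behind wild type on agar with no visible penalty in such wells. The rule therefore needs both formats.

Next, some differences emerge only at moderate doses and others only at the highest. That calls for 0, 15, 30 and 60 mM.

Colony extension reflects both a strain's ordinary vigor and its response to furfural. To separate them, calculate R = treated extension rate / untreated extension rate. An R below wild type's indicates sensitivity. Measure for several days, since 60 mM stops even wild type for nearly two.

Finally, germination, lag and growth can change independently. She should read the wells every 15 minutes and count germinated conidia at four and six hours, with and without 30 mM. The resulting rule is to pursue any gene whose deletion reproducibly changes any of these measures.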